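Two oxygen atoms, bonded together inside a ring, make a delicate enzyme product. Add the customary excess of iron to the assay, and you may recover an isomer instead, probably because free iron splits that bond. You could then assign the enzyme the wrong job. Notice that the conditions provided to reveal a product have changed what you find.

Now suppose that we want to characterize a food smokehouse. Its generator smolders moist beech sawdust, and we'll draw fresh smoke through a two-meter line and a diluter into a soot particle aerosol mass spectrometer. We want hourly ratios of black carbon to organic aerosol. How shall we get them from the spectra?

Our helpful ingredient is the laser that vaporizes soot, and our delicate material is the tarry organic smoke. With smoldering forest litter, that laser probably chars organics, and adding up all the carbon clusters can exaggerate black carbon tenfold. We should suspect as much for sawdust, or we may blame the generator for carbon made in our instrument.

The enzymologist can leave out the extra iron. We have to keep our laser and choose which ions to believe. No analogy tells us which, but in litter smoke the excess begins at C₅⁺ and is greatest there. So count only C₁⁺ through C₄⁺, calibrate on those four, and divide by organics from the same laser-on periods. Then, because this is a different fuel, compare both the short and full sums with thermal-optical filter measurements. If our suspicion is right, only the ratio that stops at C₄⁺ should agree.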